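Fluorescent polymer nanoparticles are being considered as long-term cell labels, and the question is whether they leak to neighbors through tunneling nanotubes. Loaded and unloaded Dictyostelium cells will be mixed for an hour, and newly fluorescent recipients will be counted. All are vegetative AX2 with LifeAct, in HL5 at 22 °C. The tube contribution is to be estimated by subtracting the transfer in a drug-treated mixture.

Write untreated transfer as T + E, where T passes through tubes and E arrives by other routes. Treated transfer is T′ + E′. Their difference equals T only if T′ is zero and E′ equals E.

The first requirement rules out 10 µM latrunculin B. It reversibly makes tubes over ten times as frequent in these amoebae, and they appear to pass material, although nobody can yet say whether transfer rises. Cytochalasin D at 50 µM leaves no detectable tubes and so fits the requirement.

Confirm this in your strain with vehicle, each drug and both together, keeping DMSO equal. Count live cells in brightfield. The combination is most informative, because untreated tubes are too rare to make their loss obvious. The dose has not been shown to be harmless, so check that shape and movement return after washout.

The second requirement is not guaranteed, because cytochalasin D can alter engulfment and motility.

If tubes vanish and cells recover, use cytochalasin D, but report the difference as drug-sensitive transfer and seek direct imaging before attributing it to tubes.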